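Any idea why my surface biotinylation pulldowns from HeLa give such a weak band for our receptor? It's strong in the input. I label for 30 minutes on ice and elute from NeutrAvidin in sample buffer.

My best bet is that only a small fraction of your receptor is on the surface, since the input also includes the ER and endosomal pools. Try loading the eluate from 20 to 50 times as much lysate as the input represents. If you see a doublet, enrichment of the upper, mature band supports this explanation.

Next is poor elution, because biotin binding survives sample buffer surprisingly well. Use sulfo-NHS-SS-biotin and elute with fresh 50 to 100 mM DTT in sample buffer. If yours is a multipass receptor, use 37°C for 30 minutes, since boiling can aggregate it.

Labeling may also be weak, as the reagent hydrolyzes quickly. Wash away all medium, dissolve it immediately before use at 0.5 mg/mL in PBS with calcium and magnesium at pH 8, and label twice for 15 minutes. Quench with 100 mM glycine and wash well, because leftover biotin competes for the beads. Keep reducing agents out of the lysis buffer.

To tell these apart, blot input, unbound and eluate for your receptor and transferrin receptor. Strong transferrin receptor recovery points to something specific to your protein. Depletion from the unbound fraction with little in the eluate means poor elution, while no depletion of either suggests labeling or bead capacity.

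If only your receptor fails, it may have few accessible lysines, so try glycan labeling with periodate and aminooxy-biotin, or flow cytometry on unpermeabilized cells.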